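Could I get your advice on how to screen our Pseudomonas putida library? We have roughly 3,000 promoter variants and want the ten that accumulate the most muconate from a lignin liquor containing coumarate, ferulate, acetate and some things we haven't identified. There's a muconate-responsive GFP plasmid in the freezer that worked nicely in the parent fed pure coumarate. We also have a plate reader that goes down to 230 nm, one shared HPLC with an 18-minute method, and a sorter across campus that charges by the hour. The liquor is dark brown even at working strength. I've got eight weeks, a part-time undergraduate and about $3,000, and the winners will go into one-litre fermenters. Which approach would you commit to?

I'd commit to an arrayed screen in the real liquor, using the GFP sensor to shortlist and HPLC to choose the winners. Running everything by HPLC would take 900 hours, and muconate absorbance near 260 nm overlaps with the aromatics and brown material. Sorting is quick, but the sensor reports internal muconate, and a bright cell needn't give a high final titre.

Spend two weeks validating the sensor in liquor. Run the parent and about 20 variants, and compare fluorescence with HPLC titres. Include coumarate spikes, since P. putida takes up added muconate poorly. Good producers may saturate the sensor. Acetate and unknowns might also raise or lower the response to coumarate even if they give no signal alone and cannot become muconate, so don't reuse a pure coumarate calibration. A shared shift is fine if GFP still ranks the variants as HPLC does. Wash and resuspend the cells in buffer before reading, since the colour distorts both GFP and OD.

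In weeks three to five, electroporate the plasmid into the pooled library and pick about 4,500 colonies, which covers roughly 78% of an even library in about 50 plates. If it is already arrayed, keep that layout. Grow 0.5 mL deep-well cultures at 30 °C with breathable seals and vigorous shaking, including six parent wells per plate. Save glycerol copies and freeze the supernatants, then rank GFP per OD against the parent, flagging poor growers.

In week six, run the top 100 supernatants by HPLC, about 30 hours. Use the last two weeks to retest the best 20 in triplicate flasks, ideally without the sensor plasmid, and sequence their promoters. Choose on titre, residual aromatics and intermediates such as protocatechuate and catechol, which can become troublesome in fermenters. Allow roughly $1,800 for consumables and $700 for HPLC and sequencing, keeping the rest spare.

If the sensor saturates, assay diluted supernatants with a separate reporter strain that takes up muconate, through a transporter such as MucK, but cannot make it. If it fails altogether, try diluted supernatant spectra calibrated against HPLC. I'd pay for sorting only if picking proves unmanageable and short incubations preserve the ranking. Book the HPLC now, and reserve one batch of liquor for the whole screen.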